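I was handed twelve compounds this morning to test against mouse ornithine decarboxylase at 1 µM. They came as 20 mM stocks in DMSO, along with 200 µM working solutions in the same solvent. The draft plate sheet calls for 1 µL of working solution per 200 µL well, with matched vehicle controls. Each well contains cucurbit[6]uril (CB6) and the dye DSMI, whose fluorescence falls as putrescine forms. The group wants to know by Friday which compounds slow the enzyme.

First I should work out what else reaches the reporter. That sheet gives 0.5% DMSO, or 70 mM. DMSO competes with DSMI for CB6 and halves the signal near 0.056%, so I would keep about a tenth. My matched controls would be equally dim, leaving putrescine almost nothing to displace.

I need about 0.005% or less. The original stocks allow that, since taking 20 mM to 1 µM is a 20,000-fold dilution. I will skip the working solutions, make intermediates in buffer and watch for precipitation. If higher doses later need more solvent, I will run those reactions separately and dilute timed aliquots into the reporter, checking that putrescine stays detectable.

That limit rests on little evidence, so today I will titrate DMSO against the complex and dye alone, measuring the drop with saturating putrescine. Enzyme-free vehicle wells should nearly match solvent-free wells in brightness and response. I also need each compound without enzyme, in case it binds CB6. Then I can read a high, steady trace as inhibition.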